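In 200 mg samples of soil, compost, sludge or sediment, a protocol that separates cells and bead-beats only those recovers more intracellular DNA from freshly added bacteria than protocols that lyse the washed sample whole. Averaged across these materials, it gives about four times as much from at least one gram-negative species, and two to three times as much from a gram-positive one. The usual approach of bead-beating the sample whole can therefore cost yield. Results differ between labs, so check the gain in your own material.

**Should I leave the solids out?**

That depends on the matrix. In soil, compost and sludge, a protocol that separates the cells with different washes and then returns the solids recovers more still. In at least one alkaline, organic-poor sediment, it recovers under 1%, and the cells-only protocol does better.

Solids might bind DNA released during lysis, but this is unproven. The gain could instead come from the washes and spins.

**What should I do by default?**

For soil, compost or sludge, wash 200 mg for 5 minutes in 1800 µL of PBS with 5 mM EDTA. Wash again for 5 minutes in 200 µL of 0.125% trypsin, then add 50 µL of 0.125% trypsin inhibitor for 5 more. After each of the two washes, spin at 500×g for 10 minutes. Pellet the pooled supernatants at 10,000×g for 30 minutes, and lyse that pellet with the solids.

For sediment, mix 200 mg with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone for 2 × 5 minutes, with 3 minutes on ice between. Spin at 500×g for 10 minutes, and repeat twice with 400 µL of buffer. Pellet the pooled supernatants at 10,000×g for 30 minutes, and bead-beat only that pellet. In both recipes, spin at 4 °C.

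**What does this leave unsolved?**

Much of the DNA still goes unrecovered, especially from gram-positive cells. The cells-only protocol carries about 2.5% of free DNA into the intracellular fraction, against about 0.5% for the other recipe. Slow spins also settle eukaryotic cells, so keep the solids if you need eukaryotes. The benefit is unproven for native cells, which may wash off less easily, and for other matrices or kits besides NucleoSpin Soil.

**How do I decide for my samples?**

Run your matrix's recipe on triplicate aliquots, lysing the pellet alone or with its solids. Alongside, lyse the sample whole as usual, washing it first so that extracellular DNA does not inflate its yield. Quantify native 16S by qPCR, including a dilution to detect inhibition. If either version beats whole-sample lysis, adopt the better one. Otherwise, keep your usual method.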